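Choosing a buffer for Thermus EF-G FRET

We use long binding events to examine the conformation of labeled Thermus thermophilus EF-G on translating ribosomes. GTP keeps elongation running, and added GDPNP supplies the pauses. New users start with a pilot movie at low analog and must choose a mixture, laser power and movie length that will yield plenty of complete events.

1. Budget for longer pauses as you add analog. Bound EF-G appears to recover by replacing GDPNP with GTP, and each analog that rebinds restarts the wait. Settings copied from the pilot may therefore cut events short.
2. Estimate durations from τ ≈ τ0(1 + aR), where R is GDPNP:GTP, τ0 is the analog's residence time and a is its relative capture efficiency. Start at a = 1, obtain τ0 from the pilot and allow a twofold margin, because this guide is unvalidated.
3. Dim the laser until dyes survive about 10τ, and film for several minutes. Otherwise, bleaching and truncation flatten the trend.
4. Test 1:6, 1:1 and 3:1 at one total nucleotide concentration, alongside GTP alone, because your factor's behavior must be measured.
5. Fit fast and slow exponentials independently for every mixture, censoring unfinished events. A growing slow lifetime with unbroken fluorescence supports exchange, while growth in the slow fraction alone suggests a fixed lifetime.
6. Pick the ratio giving the most complete long events per movie, since longer stalls can cancel the benefit of a higher fraction. Record that ratio beside every lifetime.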